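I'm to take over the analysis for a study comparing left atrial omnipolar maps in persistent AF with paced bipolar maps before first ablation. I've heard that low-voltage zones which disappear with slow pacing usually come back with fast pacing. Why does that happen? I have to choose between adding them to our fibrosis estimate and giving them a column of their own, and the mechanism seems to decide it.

What I can say is that voltage at these sites depends on rate. Fast pacing cuts it by about half, with no AF present. The reason is unsettled. The tissue might be remodelled, or rapid activation might reduce voltage in healthy muscle too and tip borderline sites under the threshold. Finding slowed conduction wouldn't decide between these, as normal-voltage tissue also slows, if somewhat less.

I can check for a general effect in a few patients. I'll match the disappearing zones to sites that are normal in AF and have similar voltage at 600 ms, then compare them at 250 ms. If mostly the zones go low, my categories stand. If both drop equally, I'll suspect a general rate effect and revisit the threshold.

My choice needn't wait for that. I'll ask for bipolar maps at both rates, with unchanged catheter, settings and pacing site, and 1:1 capture. AF zones under 0.5 mV at 600 ms will be fixed, and those normal on both maps unconfirmed. Those low only at 250 ms get their own column, headed "functional", and stay out of the fibrosis estimate.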